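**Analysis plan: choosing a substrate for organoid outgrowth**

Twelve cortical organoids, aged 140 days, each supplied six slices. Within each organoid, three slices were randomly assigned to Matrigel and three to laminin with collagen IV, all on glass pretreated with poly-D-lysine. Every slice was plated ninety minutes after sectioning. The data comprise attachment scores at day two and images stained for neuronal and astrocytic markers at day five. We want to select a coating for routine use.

**Handling check.** Attachment scores can mislead when slices have spent days in suspension before plating, because such tissue may fail on an otherwise suitable substrate. Here, the interval was ninety minutes throughout, within the intended recovery of 1–3 hours. The coatings will therefore be compared directly, with no adjustment for holding time.

**Primary outcome.** For each organoid and coating, we will divide the number of attached slices by the number plated. We will subtract the laminin-collagen fraction from the Matrigel fraction and report the mean of these paired differences with a 95% confidence interval. The organoid is the unit of replication.

**Secondary outcome.** Among attached slices, we will measure the reach of processes positive for the neuronal marker, averaging within each organoid and coating. Astrocytic outgrowth will be reported separately. Slices with a central hole and a healthy rim remain eligible, because loss of the dead core is expected.

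**Decision.** We will adopt the coating with better attachment. If that comparison is inconclusive, neuronal outgrowth and then cost will guide the choice.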